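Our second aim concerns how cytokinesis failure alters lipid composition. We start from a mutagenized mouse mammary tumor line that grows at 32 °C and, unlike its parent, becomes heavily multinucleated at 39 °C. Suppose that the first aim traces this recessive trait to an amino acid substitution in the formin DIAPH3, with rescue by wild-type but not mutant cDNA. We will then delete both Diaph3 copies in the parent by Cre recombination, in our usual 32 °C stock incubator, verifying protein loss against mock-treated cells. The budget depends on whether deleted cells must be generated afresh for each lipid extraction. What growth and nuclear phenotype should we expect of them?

The obvious reading is that the substitution makes DIAPH3 heat labile, so the protein works at 32 °C and fails at 39 °C. A deletion should then cause multinucleation at either temperature, and the cells would need to be made afresh. But that logic comes from conditional alleles of essential genes, and I haven't been shown that these cells need DIAPH3 at 32 °C.

The substitution could instead cripple the protein at both temperatures, with cytokinesis depending on it only in the heat. That would also be recessive, and would also be rescued by wild-type but not mutant cDNA. The first aim identifies the gene without telling me whether the temperature sensitivity belongs to the protein or to the machinery left working without it.

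Could a cell divide without this formin? Mammalian cells have DIAPH1, DIAPH2 and other sources of cortical actin, and mouse embryos lacking Diaph3 get through a great many divisions. So it isn't universally required. A slower furrow at 32 °C could plausibly manage on the remaining activity, while one at 39 °C could not. Mutagenesis also has more ways to damage a protein outright than to make it switch neatly over seven degrees. Residual protein or cells escaping Cre could mimic tolerance, but verifying protein loss makes that a small concern.

On balance, I expect the deleted cells to keep proliferating and remain mostly mononucleate at 32 °C, then become heavily multinucleated and grow poorly at 39 °C. I'm moderately confident, since a heat-labile protein remains possible. I would budget for stable deleted clones, expanded at 32 °C and shifted for each extraction, after one pilot scoring growth and nuclei at both temperatures. Because temperature itself remodels lipids, the mock-treated cells should undergo the same shift. Fresh deletion each time will probably be unnecessary.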